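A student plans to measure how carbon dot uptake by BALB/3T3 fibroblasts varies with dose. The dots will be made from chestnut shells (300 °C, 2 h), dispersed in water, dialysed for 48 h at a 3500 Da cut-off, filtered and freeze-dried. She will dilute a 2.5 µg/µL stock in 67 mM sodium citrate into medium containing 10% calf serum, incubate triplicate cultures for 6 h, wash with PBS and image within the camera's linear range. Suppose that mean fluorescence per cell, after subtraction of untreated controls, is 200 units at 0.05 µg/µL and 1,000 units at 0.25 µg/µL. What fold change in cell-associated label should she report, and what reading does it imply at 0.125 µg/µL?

The highest dose is a tenfold dilution of the stock, so those cells receive 250 µg/mL of dots together with 6.7 mM citrate, compared with 1.3 mM citrate at the lowest dose. That raises the question of whether the brighter cells are simply injured and leaky.

Dialysed carbon dots are generally well tolerated at a few hundred µg/mL, particularly for only 6 h in 10% serum. The citrate will bind much of the medium's calcium and magnesium at the top dose and may cause some rounding, but that is unlikely to make the membranes permeable in this time. For injury to account for the result, it would have to supply much of the high-dose signal, which should show up as a departure from proportionality. Here, both doses give exactly 4,000 units per µg/µL, so the readings give no reason to invoke it. Autofluorescence has been subtracted and the camera is within its linear range, so the values can be compared directly.

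The fold change is 1,000 ÷ 200 = 5, matching the fivefold rise in dose. Since 0.125 µg/µL lies between the measured doses, linear interpolation gives 200 + (0.075 ÷ 0.20) × 800 = 500.

She should report a fivefold increase in cell-associated label, with an expected reading of about 500 units per cell at 0.125 µg/µL.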